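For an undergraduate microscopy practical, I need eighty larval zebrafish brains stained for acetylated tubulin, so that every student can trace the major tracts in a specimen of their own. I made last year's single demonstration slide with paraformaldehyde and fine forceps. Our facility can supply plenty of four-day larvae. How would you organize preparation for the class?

Switch fixatives and spare yourself nearly seven hours with forceps. Put anesthetized larvae in 2% trichloroacetic acid in PBS containing 1% Triton X-100 overnight at 4°C. Rinse, then rock with 1 mg/mL collagenase in PBS, washing it away when the bodies begin separating, within 10–20 minutes. Lightly swirling the batch in a dish liberates whole brains. Tubulin and GFP immunostain nicely, but certain antigens do not, and bright-field anatomy looks vague, so have students use fluorescence. Yield is uncertain, so let a practice batch determine your order.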